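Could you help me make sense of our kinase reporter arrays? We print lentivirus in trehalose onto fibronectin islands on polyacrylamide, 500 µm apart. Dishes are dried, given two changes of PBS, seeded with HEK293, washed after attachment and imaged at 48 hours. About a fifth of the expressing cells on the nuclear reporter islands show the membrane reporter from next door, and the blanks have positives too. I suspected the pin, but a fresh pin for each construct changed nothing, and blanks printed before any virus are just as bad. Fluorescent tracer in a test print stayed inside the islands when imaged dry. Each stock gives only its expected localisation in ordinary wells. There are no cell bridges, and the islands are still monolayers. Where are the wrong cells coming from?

My best bet is that your washes are carrying them over from next door. Dried virus seems to stay largely on its island if undisturbed, but the PBS changes may sweep it onto neighbours, and the later wash may move loosely attached cells that have picked it up. Neither route needs bridges, and your dry tracer image only shows where the print landed.

Next time, drop both steps. Gently seed the unrinsed array in complete medium at about 40% confluence, keep it still for 30 minutes at room temperature, then move it smoothly to the incubator in the same medium. The polyacrylamide already confines growth, so unattached cells can stay.

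The exact route and how much you'll gain are uncertain, so split one print run between your usual washes, PBS only, the later wash only and neither. Compare the fraction of fluorescent cells on the blanks.

If unrinsed dishes still mix, incubate cell-free medium on an unrinsed array for 30 minutes, then transfer it to fresh HEK293 cells. Positives at 48 to 72 hours show that virus is escaping. If there are none, film seeding on a sister dish to look for relocating cells. Try fewer cells, threefold less virus and 1 mm spacing too, checking that enough expression remains.

If blanks stay positive, use plasmid reverse transfection or separate wells. Filtering by localisation won't fully rescue existing data, because strays with the same localisation are invisible.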